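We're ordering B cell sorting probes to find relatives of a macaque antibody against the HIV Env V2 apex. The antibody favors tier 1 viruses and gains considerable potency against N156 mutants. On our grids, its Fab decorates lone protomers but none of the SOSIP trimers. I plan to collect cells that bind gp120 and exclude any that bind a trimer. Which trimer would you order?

Hold off on that exclusion gate. This lineage may bind intact trimers in the occluded-open state, which exposes V2 surfaces hidden in your closed SOSIP. Its gain against N156 mutants is the hint.

Order an N156Q version with N160 and the stabilization preserved. Confirm PGT145 binding before purifying on it, and inspect trimer integrity by EM, because some N156 mutants lose recognition and are more often non-native. Next add Fab, comparing with the parent. If bound trimers appear, pilot the mutant as a positive probe. Evidence is slim, and you may need another strain.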